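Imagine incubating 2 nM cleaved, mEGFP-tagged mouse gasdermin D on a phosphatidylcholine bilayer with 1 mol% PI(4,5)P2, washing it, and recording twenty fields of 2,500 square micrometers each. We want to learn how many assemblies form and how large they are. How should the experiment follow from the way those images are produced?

Only protein that survives washing makes spots. For N spots in area A, density is N/A, whereas size is roughly spot brightness divided by single-mEGFP brightness. N is absent from the second expression, so sizing alone cannot reveal missing assemblies. Here, 1 mM DTT, TCEP or 2-mercaptoethanol, ordinarily added to protect cysteines, lowers N. Labs disagree about this effect, so check it by treating half a batch for 30 minutes. The procedure follows directly: dilute and incubate without reductant, calculate N/A corrected for dilution, and only then turn brightness into size.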